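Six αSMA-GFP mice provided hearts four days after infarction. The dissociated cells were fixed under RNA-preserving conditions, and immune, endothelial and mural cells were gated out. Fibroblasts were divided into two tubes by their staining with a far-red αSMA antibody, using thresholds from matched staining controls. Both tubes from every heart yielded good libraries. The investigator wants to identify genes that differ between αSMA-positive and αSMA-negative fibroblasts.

The appropriate analysis follows from how a cell reaches its tube.

Let p be the fraction of fibroblasts containing αSMA protein. Let s be the fraction of those cells showing the sorting signal, and let v be the fraction of signal-positive cells that contain the protein.

First, correctly collected positive cells make up ps of all fibroblasts. Because they form a fraction v of the positive tube, that tube receives ps/v of the total.

Second, the negative tube receives the remainder, 1 − ps/v.

Third, protein-positive cells without the signal make up p(1 − s) of the total. Their share of the negative tube is therefore:

c = p(1 − s)/(1 − ps/v).

Fourth, suppose a gene averages A in protein-positive cells and B in protein-negative cells, with similar total RNA per cell. The tubes average vA + (1 − v)B and cA + (1 − c)B. Subtraction gives an observed difference of (v − c)(A − B).

This shrinkage matters when the sorting signal is a promoter-driven reporter that has yet to catch up with the protein. Limited evidence suggests that αSMA-GFP marks only about a fifth of αSMA-positive cells four days after infarction, despite purity near nine tenths. With p at one half, less than half the true difference survives. A GFP sort would then need replacing with a protein sort or moving to a validated later time, such as day 10.

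Here, however, the antibody assigned the cells. A myofibroblast that had not turned green still stained for αSMA and entered the positive tube. Within ordinary staining and sorting error, s and v equal one, c equals zero, and the observed difference is A − B.

Proceed with the usual paired analysis. Filter weakly expressed genes, normalize the libraries, and fit a count model with terms for mouse and fraction. Test the fraction effect, control the false discovery rate, and report the result as αSMA-positive versus αSMA-negative fibroblasts.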